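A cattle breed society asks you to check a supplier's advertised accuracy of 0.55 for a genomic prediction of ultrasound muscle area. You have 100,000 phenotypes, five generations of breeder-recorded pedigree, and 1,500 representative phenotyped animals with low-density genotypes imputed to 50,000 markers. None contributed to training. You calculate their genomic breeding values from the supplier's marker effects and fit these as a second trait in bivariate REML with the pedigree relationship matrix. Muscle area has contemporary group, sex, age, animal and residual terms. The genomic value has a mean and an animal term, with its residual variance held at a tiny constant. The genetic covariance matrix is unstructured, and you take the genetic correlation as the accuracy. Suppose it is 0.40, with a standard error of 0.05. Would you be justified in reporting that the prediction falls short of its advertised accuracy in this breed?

The gap is 0.15, or three standard errors, and my approximate 95% interval ends at 0.50. Chance alone is an unlikely explanation. The animals are representative and were excluded from training, and contemporary group, sex and age are accounted for. Nor do I need to adjust for the heritability of muscle area, since the genetic correlation already refers to breeding value.

I am less comfortable with the residual variance held near zero. A sum of marker effects has no environmental component, so the constraint is reasonable if genotypes and parentage are correct. But my model demands that these calculated values be inherited exactly as the recorded pedigree describes. My genotypes are imputed and the parents were recorded by breeders, and I have no error rate for either. A wrongly imputed segment or a misassigned sire creates a discrepancy that the model can only call genetic variance.

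What would that do to the correlation? Imputation noise can enlarge the genomic variance in its denominator without adding covariance with muscle area. Wrong parentage also inflates that variance and weakens the link to relatives' phenotypes, although its net effect is less certain because the other estimates shift too. Having 100,000 records does not remove such bias, and my standard error assumes that the model is right. It would take about 27% attenuation to turn 0.55 into 0.40, which is more than I would expect from reasonably good data. Yet just 10% would bring it to about 0.495, at the edge of my interval. Modest errors on my side could thus turn a borderline result into an apparently decisive failure by the supplier.

I think some shortfall is more likely than not, but I would not report it as established yet. I will refit with the genomic residual variance and the residual covariance estimated. Because inherited imputation errors can escape that refit, I will also check the scores against dense genotypes in a subset. I will report a shortfall only if the interval, allowing for that loss, still excludes 0.55.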